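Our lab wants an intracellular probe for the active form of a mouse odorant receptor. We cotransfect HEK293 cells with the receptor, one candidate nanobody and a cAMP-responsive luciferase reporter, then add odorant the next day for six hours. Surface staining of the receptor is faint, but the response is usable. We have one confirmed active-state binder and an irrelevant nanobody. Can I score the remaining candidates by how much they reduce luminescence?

Measure which way your confirmed binder moves the signal before setting any scoring rule. Titrate odorant and calculate background-subtracted binder-to-control ratios at zero and maximal dose. A coexpressed stabilizer may bring enough extra receptor to the surface to outweigh G protein competition. In yeast, output can climb twofold to more than tenfold without a basal rise, although other pairs inhibit. Whether this carries over to your cells is uncertain, so repeat the surface staining with nanobody present. If the benchmark enhances, select higher responses with unchanged baselines. If it inhibits, score reductions.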